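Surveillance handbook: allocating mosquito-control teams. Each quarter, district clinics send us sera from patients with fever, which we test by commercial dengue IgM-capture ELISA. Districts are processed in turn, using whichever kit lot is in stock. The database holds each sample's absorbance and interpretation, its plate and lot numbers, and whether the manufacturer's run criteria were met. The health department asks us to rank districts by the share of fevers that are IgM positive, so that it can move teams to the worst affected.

A ranking taken straight from the database could strip teams from a district whose sera merely met a faulty lot. Some kit controls are biotinylated IgM and pass even when failed antigen or detection antibody makes every case negative.

1. Count a plate's negatives only if an independently confirmed dengue IgM serum, preferably weak, was positive on it. That demonstrates the entire reaction.
2. Tabulate positivity by lot as well as district, because reagent faults can masquerade as geography.
3. Repeat unsupported plates with known positive and negative sera, after screening the lot on 8 to 10 sera ranging from negative to strong. Alternatively, use a reference laboratory. Repeating with kit controls alone could reproduce the error.
4. List affected districts as "pending" meanwhile. False positives aside, measured share = true share × sensitivity, so halving sensitivity halves a district's apparent burden, and no correction can recover it when sensitivity is zero.
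5. Rank on positives divided by samples tested in verified runs. Mention early sampling and flavivirus cross-reaction, because these checks remove neither.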